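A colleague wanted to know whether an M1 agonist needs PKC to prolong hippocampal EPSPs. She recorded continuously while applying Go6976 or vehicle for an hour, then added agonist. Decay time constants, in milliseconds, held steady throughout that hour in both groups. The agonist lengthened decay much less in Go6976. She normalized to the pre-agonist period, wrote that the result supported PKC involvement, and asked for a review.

Her analysis is appropriate. A false block becomes a concern when an inhibitor prolongs EPSPs beforehand and leaves the agonist little room, as CK2 inhibitors can do even with SK channels blocked. Reports of such effects differ among labs, so check the raw baseline in any new preparation. Her continuous recordings already do this: decay stayed put while Go6976 was applied, so normalization hides no shift. She should compare the normalized responses between groups, give the difference with a confidence interval, and keep her conclusion that the data support a role for PKC.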